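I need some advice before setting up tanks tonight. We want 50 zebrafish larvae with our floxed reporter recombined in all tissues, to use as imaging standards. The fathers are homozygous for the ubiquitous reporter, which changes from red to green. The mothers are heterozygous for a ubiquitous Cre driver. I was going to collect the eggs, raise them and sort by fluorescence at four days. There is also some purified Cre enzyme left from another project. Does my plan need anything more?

Go ahead with the cross as planned. Dose becomes a concern when injected TAT-Cre protein is the only source of recombinase, because it takes about 1 ng per zygote and mRNA-sized amounts do nothing visible. Your mothers carry a ubiquitous driver and supply Cre to the eggs themselves. Expect full conversion even in offspring that do not inherit the driver, so leave the enzyme in the freezer. Collect about 100 eggs to cover ordinary losses, and confirm at four days that your chosen larvae are uniformly green and lack red.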